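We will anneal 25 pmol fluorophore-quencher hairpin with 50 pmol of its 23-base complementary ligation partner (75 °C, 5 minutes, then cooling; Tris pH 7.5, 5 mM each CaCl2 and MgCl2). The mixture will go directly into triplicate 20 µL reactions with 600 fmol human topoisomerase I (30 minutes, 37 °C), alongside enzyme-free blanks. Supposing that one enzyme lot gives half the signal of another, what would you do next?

My first question is whether the signal can track enzyme activity. With 25 pmol hairpin in each 20 µL reaction, I have 1.25 µM substrate and 30 nM enzyme, roughly a fortyfold excess. The partner strand provides an acceptor for ligation, allowing the enzyme to release itself and go round again, so the signal should reflect both the amount of active enzyme and how well it works.

I do wonder about the 25 pmol or so of partner left unannealed, since it could bind enzyme and compete. But topoisomerase I strongly prefers duplex DNA, and a short single strand at about the substrate's concentration should be a weak competitor. Both lots also meet the same surplus. To create a twofold difference, it would have to inhibit one preparation of the same protein far more than the other, which I find unlikely. I would keep the excess, because it helps complete annealing.

I also consider what comes in with each enzyme, since the blanks cannot show that. If one stock is much more dilute, its larger volume could add enough salt or glycerol to shift the rate. That is negligible for small, similar additions, and easily removed by matching storage buffer.

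Finally, a 30 minute endpoint could be approaching a plateau. That would need a substantial share of the hairpin to be consumed, and it would shrink the difference between lots, so it would not reverse their ranking.

I would take the result as showing that the weaker lot has about half the activity per nominal amount, after blank subtraction. Next I would run both lots at 300, 600 and 1,200 fmol from one annealed mix, with matched storage buffer and readings over time. I expect 1,200 fmol of the weaker lot to match 600 fmol of the stronger. If so, I would dose by activity or replace the lot, leaving the annealing procedure as it is.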